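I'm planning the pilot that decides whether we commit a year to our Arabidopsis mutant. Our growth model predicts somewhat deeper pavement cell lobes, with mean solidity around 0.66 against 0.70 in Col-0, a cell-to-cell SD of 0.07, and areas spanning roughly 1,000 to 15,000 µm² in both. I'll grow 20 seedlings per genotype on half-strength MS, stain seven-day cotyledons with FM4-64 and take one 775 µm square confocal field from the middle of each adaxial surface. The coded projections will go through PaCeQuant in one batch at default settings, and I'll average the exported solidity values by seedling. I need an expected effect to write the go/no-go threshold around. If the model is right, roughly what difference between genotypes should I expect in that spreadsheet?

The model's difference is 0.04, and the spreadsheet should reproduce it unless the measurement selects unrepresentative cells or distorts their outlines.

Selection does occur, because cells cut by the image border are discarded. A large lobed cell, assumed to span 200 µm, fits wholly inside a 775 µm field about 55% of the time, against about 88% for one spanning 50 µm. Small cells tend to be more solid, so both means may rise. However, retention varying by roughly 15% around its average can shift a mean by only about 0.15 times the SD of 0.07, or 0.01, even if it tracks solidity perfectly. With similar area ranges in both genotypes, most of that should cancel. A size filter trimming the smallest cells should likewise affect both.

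That reassuring bound assumes that the software finds the remaining cells equally well whatever their shape, which is untested. Selection on lobing would not have to cancel, because lobing is exactly where the genotypes differ. With roughly normal distributions, about 16% of Col-0 cells fall below a solidity of 0.63, against 33% of mutant cells. Trouble with that tail would affect twice as much of the mutant sample.

The numbers cannot say whether such trouble occurs. It took experimental measurement to find that PaCeQuant often reports smaller, more solid cells than hand outlining does, apparently because it detects large, deeply lobed cells less well. That pulls a more lobed mutant toward wild type. The evidence is narrow and supplies no correction factor for these images.

If the model is right, the spreadsheet will probably show less than 0.04, and possibly almost nothing. The threshold should instead be written around manual outlines. On the same coded images, draw a diagonal and outline every complete, in-focus cell touching it in ImageJ, aiming for at least 100 cells per genotype across the 20 seedlings. Comparing those seedling means with the export will reveal any shrinkage. Call a no-go only if the manual confidence interval excludes the smallest difference worth a year's work.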